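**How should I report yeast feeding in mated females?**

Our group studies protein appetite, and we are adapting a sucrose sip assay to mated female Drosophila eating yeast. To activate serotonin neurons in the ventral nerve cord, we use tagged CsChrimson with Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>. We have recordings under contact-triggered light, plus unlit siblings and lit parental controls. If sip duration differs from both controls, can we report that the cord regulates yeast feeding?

**Best answer**

That would show an effect of the labeled neurons, which may include brain cells. Your combination can leave expression in a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons. The SEL cells match sugar-responsive neurons in position, making them plausible feeding regulators. Neither control separates their contribution from the cord's.

The evidence is thin and concerns males eating sucrose, so check your own animals. Stain several females of the recorded genotype for serotonin and the CsChrimson tag, and count SEL and PLP cells. Until you have excluded them, attribute any change to "Trh/tsh neurons, including cord, SEL and PLP cells."

Adding a tsh-Gal80 brain group will not settle this. It may share cells with your intersection, and even an opposite result could reflect a small brain subset opposing the rest.

To locate the effect, try a selective SEL driver on yeast, or suppress the leftover brain expression and repeat the assay. Claim the cord only if the change remains in females whose brains verifiably lack expression.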